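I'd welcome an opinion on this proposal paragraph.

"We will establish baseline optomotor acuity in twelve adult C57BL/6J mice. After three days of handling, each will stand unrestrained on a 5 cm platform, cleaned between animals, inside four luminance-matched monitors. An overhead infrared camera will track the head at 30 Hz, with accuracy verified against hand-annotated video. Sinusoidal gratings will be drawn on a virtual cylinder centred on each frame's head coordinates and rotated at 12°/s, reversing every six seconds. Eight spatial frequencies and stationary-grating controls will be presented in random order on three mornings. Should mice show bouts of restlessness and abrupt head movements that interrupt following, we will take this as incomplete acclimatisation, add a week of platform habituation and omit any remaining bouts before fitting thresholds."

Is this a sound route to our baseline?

Let's follow what the mouse actually experiences on that platform. Cleaning could leave an irritating smell, but that should fade with drying and would not be tied to the display. Infrared illumination is essentially invisible to mice, and matched monitors remove obvious brightness cues. The rotation speed is well within their following range, and six seconds allows time to respond.

Then we come to recentring the cylinder. Its job is to hold spatial frequency constant, but it also turns every change in estimated head position into movement on the screens. As a rough estimate, a 1 mm tracking error at 20 cm shifts parts of the pattern by 0.3 degrees, while the intended rotation advances only 0.4 degrees per camera frame. Tracking could therefore agree well with hand annotation and still add jitter comparable to the stimulus. Real head movements also produce delayed corrections, so a mouse could move, see its surroundings lurch, and move again.

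That matters because we have decided in advance to blame restlessness on acclimatisation. If the display provokes it, another week on the platform leaves the cause intact, and omitting bouts hides the evidence. Jitter should also disturb fine gratings most, since each displacement is a larger fraction of their cycle, potentially lowering our threshold. Stationary controls cannot settle this if they are recentred too. Ordinary exploration and quick resetting movements remain possible, so we need a comparison that isolates the display.

I am fairly confident that this feedback is a real risk, though unsure of its size on this rig. We should make one change: before adding habituation or omitting bouts, compare the same mice in interleaved trials with the cylinder centre frozen or updated every frame. If restlessness follows live updating, we should collect the baseline with a smoothed centre that ignores tiny displacements. If it is similar in both, the proposed habituation is reasonable.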